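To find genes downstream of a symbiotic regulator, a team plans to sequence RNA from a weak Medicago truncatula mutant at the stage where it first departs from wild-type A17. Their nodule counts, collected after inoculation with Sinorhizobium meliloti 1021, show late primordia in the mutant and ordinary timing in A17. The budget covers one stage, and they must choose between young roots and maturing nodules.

Each onset time reflects two partners. Write the mutant's lag with strain s as D(s) = T(mutant, s) − T(wild type, s) = A + I(s), where A is shared across strains and I(s) is pairing-specific.

Subtraction cancels wild-type timing, however normal, but leaves I(s), as does replication. Suboptimal 1021 can enlarge that term, steering sequencing too early.

Therefore, inoculate both genotypes in parallel with equally dense 1021 or highly compatible S. medicae WSM419, and follow them through to pink nodules. Estimate D(1021) − D(WSM419), which existing evidence is too scant to predict. Sequence the earliest stage impaired with both.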